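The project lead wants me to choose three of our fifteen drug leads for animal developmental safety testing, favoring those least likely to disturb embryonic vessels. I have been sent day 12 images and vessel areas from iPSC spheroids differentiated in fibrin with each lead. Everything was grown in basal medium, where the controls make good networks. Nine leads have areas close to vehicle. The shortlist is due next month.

My shortlist depends on those nine really sparing vessels, and so far I only know that they preserve area without supplements. In that medium, networks start inside the spheroids. Adding VEGF and FGF2 gives a similar amount of network through more outward sprouting, and a compound that looked harmless can then abolish it. DAPT can behave this way, so our area table might well have passed it.

Before ranking, I will repeat the nine on days 2–12 in basal medium alongside medium containing 50 ng/mL VEGF and 20 ng/mL FGF2. The two will share plates, with separate vehicle controls and 20 µM DAPT as a trial control, across independent differentiations. I will verify extra sprouting with supplements around day 6, then measure final area, branch count and length, and look for sheets or rounded cells.

Each lead will be ranked by its worse result relative to the matching vehicle, allowing for each medium's variability. This approach has only narrow support, so even a clean result in both media just sets priority for the safety testing.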